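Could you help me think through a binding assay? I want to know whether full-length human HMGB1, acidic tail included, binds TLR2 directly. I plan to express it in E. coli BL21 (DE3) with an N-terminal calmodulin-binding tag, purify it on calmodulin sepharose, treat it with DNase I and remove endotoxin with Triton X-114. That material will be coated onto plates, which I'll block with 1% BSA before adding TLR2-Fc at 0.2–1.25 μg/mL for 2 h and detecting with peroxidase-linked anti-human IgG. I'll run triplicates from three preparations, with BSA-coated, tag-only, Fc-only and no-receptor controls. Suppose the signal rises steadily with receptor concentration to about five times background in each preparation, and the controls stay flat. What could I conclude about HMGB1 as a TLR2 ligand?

Let's start with what comes off the column. HMGB1 has 215 residues, and the last 30 are all aspartate or glutamate. The intact protein tends to express poorly in E. coli and is prone to yielding C-terminally shortened products. These keep the N-terminal tag, so calmodulin captures them, and neither DNase nor Triton removes them. Losing the tail removes only about 3.5 kDa from a roughly 29 kDa fusion, which is easy to overlook. It matters because the tail folds back over the basic boxes, and removing it exposes binding surfaces.

How much fragment would we need? A well holds roughly 100 ng, or about 3 pmol. Taking TLR2-Fc as roughly 200 kDa, we add 1–6 nM, or 0.1–0.6 pmol in 100 μL. Peroxidase detection can give a clear signal from roughly 1–10 fmol retained. A 5% fragment content supplies about 150 fmol, so a few percent occupancy of that minority could explain everything. Such contamination is quite plausible, and the more basic fragments may also coat preferentially.

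The signal would still rise with receptor concentration, all three preparations would share the fragments, and every control would stay flat because none contains them. Bacterial lipopeptides carried by HMGB1 are another possible bridge to TLR2, although Triton X-114 should deplete them, making them a lesser concern.

We could conclude that something in the preparation binds TLR2, but we could not credit intact HMGB1, and tail-shortened protein is a strong candidate for the signal. We should add anion exchange, where the intact acidic tail causes later elution, and verify the fractions by intact mass and an anti-tag blot. Then we compare intact, tailless and deliberately spiked material at matched coating. If binding disappears with purification, the fragments were probably responsible. If it persists in verified intact protein, ideally also in solution, we can claim direct binding.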